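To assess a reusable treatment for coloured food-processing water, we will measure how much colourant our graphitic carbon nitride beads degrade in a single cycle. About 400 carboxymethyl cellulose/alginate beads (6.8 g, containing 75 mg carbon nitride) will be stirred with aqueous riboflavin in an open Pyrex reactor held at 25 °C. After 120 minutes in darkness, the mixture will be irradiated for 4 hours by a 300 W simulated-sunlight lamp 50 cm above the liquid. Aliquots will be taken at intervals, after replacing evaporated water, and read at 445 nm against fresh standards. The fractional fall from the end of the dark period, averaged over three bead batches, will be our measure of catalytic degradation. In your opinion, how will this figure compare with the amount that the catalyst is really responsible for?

Carbon nitride absorbs violet and blue light and generates reactive species that attack nearby molecules. Riboflavin, however, is photoreactive in its own right. It absorbs strongly near 445 nm and breaks down mainly to lumichrome, which barely absorbs there. Pyrex and water both transmit this light.

The dark period accounts for adsorption, and replacing water corrects for evaporation, but neither accounts for direct photolysis. Could that be minor? Dilute riboflavin typically bleaches over minutes to hours in sunlight, so four hours under this lamp could remove much or most of the colour without any catalyst. All three batches would share that bias.

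Your figure will therefore overstate the catalyst's contribution, probably greatly. Run riboflavin alone and with catalyst-free beads under identical illumination, sampling closely at the start. Compare initial rates, since all the endpoints may approach complete bleaching. The excess over plain beads is your best estimate of the catalytic contribution, although it remains approximate because carbon nitride also shades the solution.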